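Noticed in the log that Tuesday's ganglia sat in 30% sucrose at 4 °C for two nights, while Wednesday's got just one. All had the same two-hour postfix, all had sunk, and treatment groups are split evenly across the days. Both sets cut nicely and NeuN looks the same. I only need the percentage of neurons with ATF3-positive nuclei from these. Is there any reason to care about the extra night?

No, the extra night doesn't matter here. Sucrose is only a cryoprotectant, and once fixed ganglia have sunk, one or two nights at 4 °C are both routine. Postfix time is the step more likely to affect ATF3 staining, and that was identical. Your groups are also balanced across days, so a small day effect wouldn't bias the comparison.

Go ahead and pool them. Stain both sets together, or mix days and treatments within each run, and use the same imaging settings and positivity threshold throughout. Count blind, including only neurons with a visible nucleus. NeuN can fade in injured neurons, which are the ones likely to express ATF3, so take care to include faintly labelled neurons too. In the methods, "30% sucrose at 4 °C for one to two nights, until sunk" covers it.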